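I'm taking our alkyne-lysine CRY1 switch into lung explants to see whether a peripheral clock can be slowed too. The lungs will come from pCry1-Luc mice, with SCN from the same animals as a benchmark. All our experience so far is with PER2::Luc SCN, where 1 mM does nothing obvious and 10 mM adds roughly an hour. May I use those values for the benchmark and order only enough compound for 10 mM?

Order for 1 and 5 mM as well, and raise your benchmark. Your experience comes from mice whose PER2, a partner of CRY1, is fused to luciferase. Their SCN reacts less to extra CRY1 than pCry1-Luc SCN does. Add 0.7–1 h to your figures, so that 1 mM becomes an active dose and 10 mM gives up to about two hours. That correction is tentative even for SCN and cannot be assumed for lung. Pilot lung from both lines across all three doses and vehicle, using one virus stock, before discarding any concentration.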